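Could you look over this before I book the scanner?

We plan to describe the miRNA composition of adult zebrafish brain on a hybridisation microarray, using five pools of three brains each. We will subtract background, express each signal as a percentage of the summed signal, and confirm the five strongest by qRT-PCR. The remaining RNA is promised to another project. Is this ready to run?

Both your total and your confirmation list come from a single round of sequence recognition. Wherever some sequences register weakly, they look scarce, the others gain their percentage, and checking the winners reveals nothing about the losers. Genome assembly has a comparable problem: in bacteria of extreme GC content, methods that begin with short reads can drop entire gene clusters despite deep coverage, possibly because of library bias or collapsed repeats.

Here the selective step would be labelling and hybridisation, and a major brain miRNA could be reported as minor. There is a precedent. For unknown reasons, the nCounter human v1 assay can miss miR-124 when qRT-PCR indicates that it dominates induced neurons. Your array may be fine, but this plan cannot tell you.

Before running it, keep an aliquot of each pool and add expected brain miRNAs, including miR-124 and miR-9, to the qPCR list. Test synthetic copies on the array, where working probes should respond clearly. If an abundant species is missed, take two anchors that both methods measure well, unsaturated on the array. Multiply each anchor's signal by 2^(anchor Cq − target Cq), substitute the average, and recalculate all percentages. Label the substitution as approximate and qPCR-derived.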